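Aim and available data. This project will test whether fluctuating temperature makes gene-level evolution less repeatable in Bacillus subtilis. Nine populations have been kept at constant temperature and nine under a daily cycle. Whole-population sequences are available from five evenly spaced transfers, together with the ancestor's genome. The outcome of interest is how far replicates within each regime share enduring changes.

Planned analysis. A quick comparison of all genes ever mutated could mistake an excess of fleeting calls for less repeatable evolution. Private mutations detected once inflate the union in J = |A∩B|/|A∪B|. They can pass frequency thresholds, and chance overlap is too small for its subtraction to compensate.

After excluding ancestral, synonymous and low-frequency variants, we will tally the transfers at which each mutation appears in each population. Primary gene sets will use mutations with at least two detections, without requiring fixation. Companion sets will use all mutations. For both, we will report the difference in mean within-regime J and a P value from 10,000 permutations of population labels.

Interpretation. We will regard transients as the probable explanation if filtering moves the difference towards zero and the less similar regime has more transient-only genes. Those counts will also be examined against depth and batch. Loss of significance alone will not establish equal repeatability. Because the size of this bias is poorly documented, we will estimate it from our two analyses. A sensitivity analysis will reinstate high-frequency mutations confined to the last transfer.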